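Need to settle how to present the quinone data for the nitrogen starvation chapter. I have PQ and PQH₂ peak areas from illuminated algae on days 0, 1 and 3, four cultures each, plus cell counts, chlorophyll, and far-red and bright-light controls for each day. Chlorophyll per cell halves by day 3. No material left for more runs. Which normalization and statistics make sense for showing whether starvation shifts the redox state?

Lead with the reduced fraction of total plastoquinone, which is independent of the falling chlorophyll. After correcting areas with each form's response factor, calculate f = PQH₂/(PQ + PQH₂). Show both controls alongside, since starvation could shift the endpoints.

Give photoactive pool reduction as a secondary index, 100 × (f − f_far-red)/(f_bright − f_far-red), using each day's controls unless they converge. Keep values above 100%. In Chlamydomonas at least, minutes of moderate light can reduce more PQ than a brief bright control, probably through exchange with stored PQ. Total quinone goes per cell, with chlorophyll per cell plotted separately. If that total changes, shifts in f may partly reflect storage.

Assuming you followed the same four cultures, use repeated-measures ANOVA on f with Greenhouse-Geisser correction, then Holm-adjusted paired comparisons against day 0. Separate cultures would need ordinary ANOVA with Dunnett's test. Show every culture and report changes with 95% confidence intervals, noting that with n = 4, a nonsignificant result doesn't establish an unchanged redox state.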